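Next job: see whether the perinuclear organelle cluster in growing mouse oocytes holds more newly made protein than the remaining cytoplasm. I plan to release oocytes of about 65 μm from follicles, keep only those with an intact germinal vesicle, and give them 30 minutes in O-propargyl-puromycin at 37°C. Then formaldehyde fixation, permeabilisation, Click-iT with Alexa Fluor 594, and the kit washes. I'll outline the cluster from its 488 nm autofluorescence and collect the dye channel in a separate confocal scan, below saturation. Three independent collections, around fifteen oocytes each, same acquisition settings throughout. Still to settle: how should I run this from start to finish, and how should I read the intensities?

The comparison is between two regions of the same oocyte, so differences in OPP uptake and overall labelling largely cancel. What matters is anything that makes the cluster brighter locally.

One candidate is its autofluorescence, which could extend into the red channel even with separate scans. This would need to be comparable to the cluster's excess signal to mislead. Alexa Fluor 594 after 30 minutes of labelling should be much brighter, and no-OPP oocytes taken through the click reaction will measure both autofluorescence and dye sticking.

Another is that OPP releases nascent chains from ribosomes, and these can cross an oocyte within 30 minutes. That prevents assigning a site of synthesis, but the question is where new protein is held, which the assay reasonably reports for these tagged, truncated chains.

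To run it, collect size-matched germinal vesicle oocytes in warm medium, remove adhering granulosa cells and allow a brief, consistent recovery. Label with roughly 20 μM OPP for 30 minutes, alongside no-OPP and cycloheximide-pretreated groups. Rinse quickly, fix in about 4% formaldehyde for 15–30 minutes, permeabilise in about 0.5% Triton X-100, then click and wash all groups together. Mount without flattening. Draw the cluster from the 488 nm image alone, and sample the remaining cytoplasm in the same optical planes, excluding the nucleus and cell edge.

Use mean intensities, subtract the matching no-OPP background from each region, and calculate one cluster-to-cytoplasm ratio per oocyte, summarised by collection. A ratio consistently above one, with signal largely suppressed by cycloheximide, means the cluster holds more newly made protein per unit volume. A ratio near one means no detectable enrichment. Enrichment alone would not establish faster local translation or more new protein relative to total protein.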